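A sugar chain that survives a galactose-removing enzyme seems, at first glance, to have no terminal galactose. Yet zebrafish egg chains can end in one galactose joined to another, a cap that resists the usual bovine enzyme. Ordinary controls digest perfectly while these chains are scored negative. In general, a test proved on one version of a target may report other versions as missing.

Exercise.

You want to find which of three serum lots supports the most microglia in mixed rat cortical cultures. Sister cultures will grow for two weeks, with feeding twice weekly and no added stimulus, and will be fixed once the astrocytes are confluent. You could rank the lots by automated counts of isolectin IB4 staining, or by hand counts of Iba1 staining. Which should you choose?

Solution. This ranking also rests on one reagent finding every version of its target, and any version that it misses will lower the score. IB4 corresponds to the enzyme, round microglia to the ordinary chains, and ramified microglia to the capped ones. A lot that keeps cells ramified could rank last, while one that activates them wins.

Choose Iba1. In these cultures, IB4 lights up round, activated cells but can leave ramified ones barely above background. Unlike resistant chains, these need no structural analysis, because Iba1 or CD11b shows both forms directly. Start anti-Iba1 at 1:800 overnight, count every nucleus in a positive cell body across at least ten random fields, and reserve IB4 for the round subset.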